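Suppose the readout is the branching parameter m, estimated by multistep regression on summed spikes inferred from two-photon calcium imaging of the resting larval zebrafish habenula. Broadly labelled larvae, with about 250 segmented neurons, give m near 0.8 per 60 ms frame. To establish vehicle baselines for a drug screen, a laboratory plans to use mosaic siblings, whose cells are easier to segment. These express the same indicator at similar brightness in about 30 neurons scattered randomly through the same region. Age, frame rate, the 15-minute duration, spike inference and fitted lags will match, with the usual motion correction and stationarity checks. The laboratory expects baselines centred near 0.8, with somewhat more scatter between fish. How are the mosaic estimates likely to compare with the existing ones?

Multistep regression fits the autocorrelation of summed activity to the form b × m^k at lag k. A value of 0.8 per 60 ms frame corresponds to a decay time of about 270 ms. For an ideal branching process, random subsampling reduces b and leaves m unchanged, which is the basis of the laboratory's expectation.

Random scatter through the same region removes spatial selection as an explanation for any difference. Similar brightness suggests similar calcium buffering and noise per cell. Fifteen minutes supplies 15,000 frames, or over 3,000 decay times, so short-record bias should be small.

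The indicator and spike inference, however, also act as temporal filters. Fluorescence outlasts each spike by many frames, and imperfect deconvolution spreads events and noise across neighbouring frames. Each cell therefore carries its own temporally correlated error. Subsampling invariance tolerates noise that is independent between frames, because that affects only lag zero, but correlated error enters the fitted lags.

Its weight follows from the autocovariance of a sum of N cells, which is N × A(k) + N(N − 1) × C(k). Here A is the average single-cell autocovariance, including inference error and any intrinsic bursting, and C is the average covariance between cells. Going from 250 to 30 cells reduces the weight of C relative to A by 249/29, or about 8.6-fold. For illustration, if C is 2% of A at short lags, the shared term supplies about 83% of the total with 250 cells but only 37% with 30. Unless both terms decay alike, the fitted m changes, and identical processing cannot prevent this.

The mosaic estimate should thus move towards the timescale of individual inferred traces. Errors lasting only a few frames would lower m, whereas a slow residual calcium tail could raise it. The former seems more likely if deconvolution removes the decay reasonably well, although the stated facts do not fix the sign.

The mosaic baselines should therefore be expected to shift systematically, probably below 0.8, as well as scatter more. Before adopting them, the laboratory should rerun the identical analysis on random 30-cell subsets of its existing recordings and use that distribution as the provisional expectation.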